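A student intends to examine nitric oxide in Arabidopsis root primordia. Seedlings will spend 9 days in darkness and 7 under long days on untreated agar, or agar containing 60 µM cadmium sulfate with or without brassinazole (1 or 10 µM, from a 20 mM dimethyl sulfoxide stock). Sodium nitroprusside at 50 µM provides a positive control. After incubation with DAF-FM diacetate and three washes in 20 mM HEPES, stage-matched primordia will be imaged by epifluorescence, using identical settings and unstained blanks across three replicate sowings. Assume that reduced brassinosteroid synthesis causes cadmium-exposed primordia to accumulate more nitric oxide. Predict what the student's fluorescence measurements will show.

Let's follow the signal. Brassinazole lowers brassinosteroid synthesis, which by our assumption raises nitric oxide in cadmium-exposed primordia. DAF-FM diacetate enters cells, is cleaved by esterases and becomes strongly fluorescent on reacting with oxidation products of nitric oxide.

Could the solvent interfere? From a 20 mM stock, we add only 0.005% or 0.05% dimethyl sulfoxide, which is unlikely to shift the signal appreciably.

Could stressed roots simply glow more? Cadmium can increase wall autofluorescence, but our unstained blanks let us subtract it, and both sides of the key comparison contain the same cadmium.

We might also worry that brassinazole changes primordium size or dye loading. Matching stages removes much of the size difference, and loading would have to fall enough to cancel the extra nitric oxide. Nothing here suggests such a loss, particularly with mean intensity measured within each primordium.

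So we predict brighter background-corrected fluorescence with cadmium plus brassinazole than with cadmium alone. The increase will probably be clearer at 10 µM, although the response could plateau. Nitroprusside should give a signal above untreated roots. Our assumption does not fix the size of the increase, or where cadmium alone sits relative to untreated seedlings.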